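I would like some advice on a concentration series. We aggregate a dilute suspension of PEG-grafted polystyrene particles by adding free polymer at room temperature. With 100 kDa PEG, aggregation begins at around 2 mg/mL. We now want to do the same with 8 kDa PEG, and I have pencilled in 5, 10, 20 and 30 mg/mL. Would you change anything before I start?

Raise the whole series, because all four samples will probably stay dispersed. On such grafted particles, short PEG can need 40–50 times the long-chain mass concentration, well beyond simple depletion scaling. That puts your onset near 80–100 mg/mL.

Prepare 300 mg/mL stock and test final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL at your working particle concentration. Look for rapid separation and settling. Evidence for the factor is limited, so refine around your first positive tube, or go higher if nothing happens.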